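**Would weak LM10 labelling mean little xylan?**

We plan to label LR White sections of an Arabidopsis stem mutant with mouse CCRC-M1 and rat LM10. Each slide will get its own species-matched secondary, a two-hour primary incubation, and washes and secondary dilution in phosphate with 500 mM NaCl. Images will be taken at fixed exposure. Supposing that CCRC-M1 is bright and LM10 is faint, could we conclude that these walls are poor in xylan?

**Best answer**

Most people would ask whether the secondary recognises rat antibodies, but yours is species-matched. I would look at the concentrated ingredient that every slide shares and no control varies. At such abundance, a minor chemical influence can suppress the very interaction being measured. The protein PAI-1, for instance, looks resistant to copper when tested in its salty storage buffer, possibly because salt stabilises it or weakens copper binding.

Here, 500 mM NaCl suits CCRC antibodies but can make LM antibodies bind inconsistently, probably by loosening their hold on the glycan. The evidence is limited, but you could be calling a normal wall xylan-poor, however bright CCRC-M1 is.

So you could not conclude that. Do the LM10 washes and secondary dilution in 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl. Compare adjacent sections at both salt levels, including known positive tissue and no-primary controls. If the positive tissue is bright at 100 mM and the mutant stays faint, you can report few accessible epitopes, which may still reflect masking.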